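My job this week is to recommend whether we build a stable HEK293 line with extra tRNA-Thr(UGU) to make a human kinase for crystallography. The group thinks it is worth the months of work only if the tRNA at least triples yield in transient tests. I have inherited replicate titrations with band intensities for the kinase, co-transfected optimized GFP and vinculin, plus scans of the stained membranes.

Most people would take kinase over GFP and see whether it triples. I could reject a worthwhile cell line that way. This tRNA is scarce in HEK293, and supplying more can lift optimized GFP, although nearly all its threonine codons are conventionally assigned to another tRNA. Supposing the kinase rose fourfold and GFP doubled, I would see twofold and wrongly advise stopping.

First I will check vinculin against the membrane stains. If it is stable, my number at dose d is [kinase(d)/vinculin(d)] / [kinase(0)/vinculin(0)]. Otherwise I will use total protein. That fold change, averaged over independent transfections, is what I compare with our threshold of three. Neither reference corrects for delivery, so any hint of dose-dependent uptake means measuring plasmid in the cells.

GFP gets the same calculation in its own column. I expect it to climb, but the evidence is too narrow for me to borrow a correction factor. A titration without the kinase will show how much it moves in our hands. My recommendation will rest on the kinase's own gain.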